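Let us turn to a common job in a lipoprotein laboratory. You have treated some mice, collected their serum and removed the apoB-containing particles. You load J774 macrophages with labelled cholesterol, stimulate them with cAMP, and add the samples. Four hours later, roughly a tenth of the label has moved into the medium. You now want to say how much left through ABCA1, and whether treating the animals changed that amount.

Put every mouse serum on unstimulated cells as well, and plan for a gap of only about one percentage point. Out of a total of ten to twelve percent, expect zero to two points from ABCA1. If your intuition comes from human serum, you may guess several times too high.

Why is the share so small? Mature HDL accepts plenty of cholesterol through other pathways. Mice may also have less of the lipid-poor pre-beta HDL that ABCA1 uses, but that explanation is untested.

So run at least triplicates in both conditions. Work out the percentage of label released, take away the appropriate serum-free blank, and subtract the unstimulated mean from the stimulated mean. Some answers will be negative, and you must keep them or you will bias the average upward. Compare treatments with animals as your replicates. If the gap is tiny, look at your lipid-free apoA-I control, where a severalfold rise shows that induction worked.

These expectations are provisional, so trust your own paired wells, and start afresh for other cells, other timings or mice with markedly altered HDL.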